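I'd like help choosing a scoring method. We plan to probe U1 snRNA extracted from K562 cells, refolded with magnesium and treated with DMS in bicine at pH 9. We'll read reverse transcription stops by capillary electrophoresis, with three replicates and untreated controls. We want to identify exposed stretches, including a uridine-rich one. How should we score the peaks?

You'll be reading structure from RNA whose bases a cell may have altered. Where the ordinary base barely reacts, a standout signal can reflect a different chemical identity. Near neutral pH, for instance, a reproducible U stop may indicate pseudouridine. Labs disagree about that, so anyone probing there should check by CMCT mapping.

That inference needs ordinary uridine to be nearly silent. At your pH of 9, exposed G and U lose protons more readily and react with DMS, so a U peak is expected and doesn't single out a modification.

Score it as usual for alkaline probing. Subtract the untreated trace, normalise each base type separately because their intrinsic reactivities differ, and average the replicates. Take reproducibly high U values as evidence of exposure, alongside neighbouring A and C values.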